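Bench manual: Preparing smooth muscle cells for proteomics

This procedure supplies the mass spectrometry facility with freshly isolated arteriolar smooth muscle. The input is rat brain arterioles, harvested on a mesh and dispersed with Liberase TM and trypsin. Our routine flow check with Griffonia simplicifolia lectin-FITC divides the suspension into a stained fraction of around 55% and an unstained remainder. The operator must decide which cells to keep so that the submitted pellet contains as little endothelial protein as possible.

1. Plan to keep the stained fraction. In these digests the lectin binds smooth muscle and passes over CD31-positive endothelium. Discarding stained cells as endothelial, as mouse brain practice suggests, would throw away your target and concentrate the contaminant.
2. Verify this first with lectin-FITC and anti-CD31-PE in one aliquot, because the supporting evidence is small and labs have had differing outcomes. Proceed if the populations are distinct. Considerable double labelling means lectin binding is insufficient for identification.
3. Tag CD31 and CD11b with PE antibodies and deplete with anti-PE beads. This removes endothelium, microglia and perivascular macrophages.
4. Capture the remaining lectin-positive cells with anti-FITC beads, so that unlabelled cells are left behind.
5. Reserve some for quantitative RT-PCR, since FITC purity does not prove identity. Relative to whole cortex and the PE fraction, require enriched Acta2 and Myh11 and depleted endothelial, myeloid, glial and neuronal markers. Mark the pellet "presumptive smooth muscle" until it passes.
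6. Return to step 2 for any new lectin product, enzyme or disease model, as the cause of this binding pattern is unknown.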